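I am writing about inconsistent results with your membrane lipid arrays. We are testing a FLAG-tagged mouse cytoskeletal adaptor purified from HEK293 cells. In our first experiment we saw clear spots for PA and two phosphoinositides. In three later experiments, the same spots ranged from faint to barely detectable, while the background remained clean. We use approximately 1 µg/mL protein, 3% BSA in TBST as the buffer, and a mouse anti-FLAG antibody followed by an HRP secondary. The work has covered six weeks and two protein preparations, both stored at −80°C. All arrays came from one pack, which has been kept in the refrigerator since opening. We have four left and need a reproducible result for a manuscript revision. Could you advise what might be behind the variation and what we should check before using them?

The likeliest cause is loss of active protein, through freeze-thawing, storage or a weaker second preparation. Next come deterioration of the opened arrays, particularly if moisture has entered the pack, and fading detection reagents. Weak spots on a clean background fit all three, but you can check the protein and detection without using an array.

First, thaw an untouched aliquot of each preparation, spin for 10 minutes at top speed in a cold microfuge, and run the supernatants beside BSA standards to measure soluble, full-length protein. If it is low or degraded, purify afresh and snap-freeze single-use aliquots with 10% glycerol. Also dot about 1, 10 and 100 ng onto nitrocellulose and detect as usual. Weak dots despite a good gel point to the antibodies or substrate, so replace those, and keep azide away from the HRP step. Check too whether the BSA changed after the first run, and use one lot of fatty-acid-free BSA from now on, making the buffer fresh each time.

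Then run one array with your best protein, ideally freshly purified, since an intact band does not prove activity. Let the pack reach room temperature before opening, block for an hour, and incubate with 2 µg/mL protein overnight at 4°C. Follow with an hour in each antibody, three 10-minute washes between steps, and a series of exposures. If the signal returns, keep those conditions and use the remaining three for replicates, including an independent preparation.

If it stays faint, use the second array with a known binder, such as the PLCδ1 PH domain for PI(4,5)P2. A strong control implicates your protein or its binding conditions, while a weak one means you should replace the pack. Store unused arrays sealed, dark and with desiccant.

If the control is strong, try skipping the pre-block, which can weaken spots, possibly because BSA covers the lipid head groups before your protein arrives. The benefit is uncertain for commercial arrays in TBST, so use the last two to compare: pre-block one, put the other dry into blocking buffer already containing the protein, and match the protein incubation and exposure. You would then need another pack for replicates.

Should fresh protein and new arrays both give faint spots, the interaction may simply be weak, or the first result may have depended on phosphorylation or a co-purifying partner. Liposome co-sedimentation would be the best fallback, and would strengthen the revision in either case.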